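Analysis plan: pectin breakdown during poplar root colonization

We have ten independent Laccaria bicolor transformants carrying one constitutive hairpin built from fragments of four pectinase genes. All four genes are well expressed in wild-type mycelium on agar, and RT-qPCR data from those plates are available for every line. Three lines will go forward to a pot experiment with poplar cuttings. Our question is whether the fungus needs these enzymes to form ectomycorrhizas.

Lines will be selected on the expression of each target in colonized roots. The plate data will serve only for comparison, because a gene silenced on agar can escape in the host, or exceed wild-type levels, even with a constitutive hairpin. Root-extract medium would also be an unreliable guide. Evidence for this behavior is limited and comes from pathogenic fungi, so comparing our plates and roots will show whether it applies here.

1. We will follow wild type through colonization in our pot system and choose an early and an established stage that together cover the induction of all four genes.
2. Before discarding any candidate, we will inoculate cuttings with all ten, wild type and an empty-vector control, using at least three biological replicates per stage. Parallel plates will reveal growth defects.
3. Each target and each untargeted paralog will be assayed separately, with primers outside the hairpin fragments.
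4. Using stable, fungus-specific references, we will calculate ΔCq as target Cq minus mean reference Cq. Subtracting the ΔCq of wild type in roots at the same stage gives ΔΔCq. Relative expression is 2^(−ΔΔCq), provided efficiencies are near 100%.
5. Lines will be ranked gene by gene, since a family average could conceal an overexpressed member. We will also consider abundance, as a sharply induced transcript may remain minor.
6. If the same genes escape in all lines, we will rebuild the construct or limit our conclusions to the genes silenced in roots.

Expression will be measured again during the main experiment, along with total pectinase activity if feasible, because activity may fall much less than the transcripts do. We will attribute a colonization defect to silencing only if independent lines agree. Normal colonization will not be interpreted as dispensability of the family if any member escapes.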